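A cell biologist would naturally assume that a colony-forming cancer line will grow in any soft agar containing full serum. Yet several days in low serum beforehand can almost abolish its colonies, for unknown reasons.

Cereal breeders meet something similar when ranking hardiness by the fluorescence of frozen and thawed leaves. Late-winter leaves predict survival better than freshly hardened ones, possibly because their membranes need natural frosts first. In both cases, the days before the assay shape its answer.

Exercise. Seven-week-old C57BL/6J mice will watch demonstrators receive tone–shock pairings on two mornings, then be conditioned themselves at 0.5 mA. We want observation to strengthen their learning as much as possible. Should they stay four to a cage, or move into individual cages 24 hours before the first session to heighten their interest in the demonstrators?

Solution. The options share a test but differ in what precedes it, and living things bring their recent past along. Housing corresponds to the serum or the frosts, and freezing to the assay's reading. The analogy cannot give the direction, but limited evidence in this strain does: individual caging would shrink the very boost we want.

Choose four to a cage. Although isolation is used to raise social motivation, starting it just 24 hours before observation weakens these observers' later fear acquisition, by an unknown mechanism. Keep groups stable for two to four weeks, reunite them between sessions, and hold each mouse alone for only about 15 minutes before conditioning.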